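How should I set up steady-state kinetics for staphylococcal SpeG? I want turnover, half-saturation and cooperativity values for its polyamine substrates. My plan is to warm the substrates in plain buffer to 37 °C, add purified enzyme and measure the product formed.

Pre-incubate the enzyme with its polyamine, include 0.01% Triton X-100 and work at 22 °C. Use about 1 nM monomer for spermine or 2.5 nM for spermidine, and start with acetyl-CoA at 1 mM final. Compared with a warm, enzyme-last assay using more enzyme and less acetyl-CoA, this gives over a thousandfold higher apparent efficiency and less cooperativity. Nobody has established which change matters, so before crediting or dropping pre-incubation, test enzyme kept polyamine-free under otherwise identical conditions. Adopt the whole combination, and report your conditions and order of addition.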